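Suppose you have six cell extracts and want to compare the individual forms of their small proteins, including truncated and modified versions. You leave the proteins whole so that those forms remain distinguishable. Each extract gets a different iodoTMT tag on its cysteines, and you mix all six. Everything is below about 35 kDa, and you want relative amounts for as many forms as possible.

Most of us would borrow the peptide recipe, a single HCD scan stepped through 30, 40 and 50%. You would get plenty of identifications and believable ratios. Yet perhaps only one cysteine-containing identification in four would show every channel, because energies that sequence a whole protein barely release its reporters.

So give each job its own scan. Sequence with CID at 25%, then quantify with HCD at 80%. You sacrifice some 30% of your identifications and quantify about twice as many forms.

Keep your expectations modest. Your yield is identifications times the fraction with cysteine times completeness, and completeness still only approaches 0.6. A thousand identifications, 40% with cysteine, give you about 240.

Use a 2 m/z window and stepped FAIMS voltages. Sum reporters across scans matching within 10 ppm in deconvolved mass and 30 seconds, and keep cysteine-containing forms with all six. Experience here comes mostly from bacteria on one instrument, so measure your own completeness before promising anyone a number.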